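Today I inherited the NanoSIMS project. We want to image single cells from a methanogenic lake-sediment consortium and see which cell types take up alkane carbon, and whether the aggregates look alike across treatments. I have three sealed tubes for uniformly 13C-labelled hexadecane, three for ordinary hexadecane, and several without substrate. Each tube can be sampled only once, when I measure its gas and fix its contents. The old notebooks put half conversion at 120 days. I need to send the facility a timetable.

Ordinarily I would fix everything on day 120, but that date comes entirely from unlabelled cultures. A kinetic isotope effect of a few percent sounds reassuring, yet growth on fully labelled hexadecane can trail by a month or two. I might image barely labelled cells and call them inactive, or mistake younger aggregates for a treatment difference.

Since I cannot follow these tubes, I will trade replication for coverage. The controls come down at 0.9, 1 and 1.15 times the usual duration, on days 108, 120 and 138. The labelled tubes need a later, broader window of 1.05, 1.4 and 1.7 times, giving days 126, 168 and 204. Day 126 protects me if nothing slows down.

For each tube I will subtract background methane and divide by 12.25 moles per mole of hexadecane, then image pairs with similar conversions. Plateau tubes need caution because neighbours acquire label through cross-feeding.

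The lag is unexplained and reports are few, so my gas readings will be the check. I will tell the facility to allow until day 240.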